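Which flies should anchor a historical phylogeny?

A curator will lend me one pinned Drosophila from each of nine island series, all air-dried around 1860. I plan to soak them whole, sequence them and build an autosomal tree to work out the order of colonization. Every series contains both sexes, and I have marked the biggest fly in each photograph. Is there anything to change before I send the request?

Picking the biggest could leave several islands with poorly supported branches. Those flies are probably females, which seem more prone to weak libraries, perhaps because they decompose longer while drying. At this scale, preservation appears to outweigh starting material, and a 1 mg male can give a good genome even from 1860. Request males. Where you must accept females, set aside extra reads for a third to a half of them. Support is limited and differs between labs, so sequence lightly first and check inserts, mapping and duplication, comparing sexes within a series if you can borrow both.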